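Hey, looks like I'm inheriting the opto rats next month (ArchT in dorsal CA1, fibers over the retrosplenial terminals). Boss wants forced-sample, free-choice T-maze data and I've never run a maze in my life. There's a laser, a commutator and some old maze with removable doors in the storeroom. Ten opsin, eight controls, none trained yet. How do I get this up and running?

Start with the rig and handling, and allow about eight weeks to get data. Check surgery dates, since terminal expression usually needs six weeks or so, and confirm that your protocol covers food restriction.

ArchT needs green or yellow light, typically 532 or 561 nm. Measure output through a spare implant, aiming for about 5 to 10 mW per tip, and check that it holds as the commutator turns. Get laser training and matching goggles, and shield the connectors so that light can't cue the rat. Make sure the doors slide quietly, the cable reaches everywhere without snagging, and room cues are prominent and fixed. Ideally, use a rotatable, symmetrical cross maze with one arm blocked to form the T.

Handle the rats for a week while bringing them to 85 to 90% of free-feeding weight, offering 45 mg reward pellets at home. Give them three or four days exploring the baited maze, then introduce the tether and use it throughout training.

For each trial, block one goal arm and let the rat eat in the other. Return him to the start for 10 to 15 seconds, then open both and reward only the opposite arm. Count four paws in as a choice. Run ten trials daily, about a minute apart, with five samples per side and no more than three alike in a row. Wipe between runs and put inaccessible food at both ends to control odor. Train to 80% on three consecutive days, which usually takes one to two weeks.

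Then train a rotated version for at least four sessions, since even wiped arms look and feel different, which may let rats compensate for partial silencing. Between sample and choice, lift the rat out and turn the maze 90 or 180 degrees, varying angle and direction unpredictably. Reset the block, start him from the same place in the room, and reward the room location opposite the sample. Match delay and handling across versions, and check that controls stay well above chance.

Test blind to group over four to six sessions per version in counterbalanced order, with light on a random half of trials, and analyze the group by light interaction in each. Illuminate the whole trial first, then try sample, delay and choice separately if there's an effect. If performance stays at ceiling, lengthen the delay and light just one phase.

Keep illumination brief, because it heats tissue, and prolonged Arch activation at terminals can increase spontaneous release. Practice on a spare rat first, and verify expression and fiber placement at the end.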